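Dear student,

An enzyme missing its tail can grip its activating partner and still do nothing, if the two were purified apart. Made in the same cell, they work, probably because the partner prevents aggregation. The intact enzyme works either way, hiding the problem.

Similarly, a fucose sugar helps one antitrypsin variant capture its target enzyme, until an analyst trims the sugar chain's ends. The fucose probably acts through those ends. In both cases, handling takes away a support, and a function seems not to exist.

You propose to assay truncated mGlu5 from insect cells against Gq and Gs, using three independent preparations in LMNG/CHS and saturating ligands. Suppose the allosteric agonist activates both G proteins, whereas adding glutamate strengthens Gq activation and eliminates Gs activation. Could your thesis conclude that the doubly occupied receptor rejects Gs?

Your purification also takes something away, and functions that need it can vanish selectively. The membrane is your counterpart to the early partner or the sugar ends, and Gq is your deceptively healthy intact enzyme. You would be crediting glutamate with an exclusion that doesn't hold in lipid bicelles, where this pair activates Gs. Why detergent does this remains uncertain.

So no: even with CHS, detergent can cost a receptor one response and spare the rest. Fortunately, your support can be added after purification. Split each preparation, put half into 12% DMPC:CHAPSO bicelles (2.8:1), and repeat with no ligand, each alone and both. Claim selectivity only for a loss that survives in lipid and in cells.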